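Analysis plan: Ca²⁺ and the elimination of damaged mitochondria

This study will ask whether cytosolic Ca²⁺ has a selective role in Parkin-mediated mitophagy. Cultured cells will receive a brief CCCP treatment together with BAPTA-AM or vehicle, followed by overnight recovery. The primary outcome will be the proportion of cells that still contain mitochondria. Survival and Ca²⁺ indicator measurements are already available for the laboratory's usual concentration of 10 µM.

Because 10 µM can block general autophagy and mimic a selective defect, flux will determine which doses are analyzed. We will test 0, 2.5, 5 and 10 µM, with and without CCCP. Flux will equal loading-normalized LC3-II with bafilomycin A1 (200 nM, two hours) minus that without it. Only doses with flux close to vehicle will enter the clearance comparison, and nonsignificance alone will not qualify them. We favor 5 µM provisionally, as support is limited to RPE1 cells. If no qualifying dose inhibits clearance, we will claim no mitophagy-specific role.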